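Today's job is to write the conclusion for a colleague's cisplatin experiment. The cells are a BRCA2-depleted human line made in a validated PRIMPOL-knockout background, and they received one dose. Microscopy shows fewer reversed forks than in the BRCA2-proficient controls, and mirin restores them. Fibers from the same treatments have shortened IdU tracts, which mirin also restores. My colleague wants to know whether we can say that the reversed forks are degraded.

The standard reading takes mirin rescue as evidence of degradation, which can mislead when repriming is elevated, since mirin also suppresses gaps and might turn repriming forks toward reversal. I would worry about that after a pre-dose had induced PRIMPOL. These cells have no PRIMPOL, so that route is absent. The fibers also independently show loss of nascent DNA that mirin prevents. The standard reading holds, and I need no extra experiments. I'll write that the data support MRE11-dependent degradation of reversed forks when BRCA2 is depleted.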